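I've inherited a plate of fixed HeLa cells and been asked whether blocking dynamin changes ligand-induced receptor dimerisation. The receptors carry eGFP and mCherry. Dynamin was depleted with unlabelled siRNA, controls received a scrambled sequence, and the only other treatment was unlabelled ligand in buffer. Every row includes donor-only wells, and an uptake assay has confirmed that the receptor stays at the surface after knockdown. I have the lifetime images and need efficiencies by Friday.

Is there any reason to distrust a shorter lifetime here? There would be if the block came from a fluorescent compound. Dynasore emits in both channels and can remain after fixing, permeabilising, borohydride and washing, filling the mountant and making eGFP seem to decay about three times faster. Even drug-matched donor wells cannot reliably cancel that, since the drug's share of the light differs between cells. That situation calls for drug blanks beforehand and an acceptor anisotropy cross-check.

These cells lost their dynamin through unlabelled siRNA, though. They never met a small-molecule inhibitor, so there is no drug emission to account for, and the ordinary analysis applies.

I'll look over the raw images as always, mask the cells and fit their decays. For each row, I'll take τD from its donor-only wells and τDA from wells expressing both tags, then calculate E = 1 − τDA/τD. Working within rows handles baseline differences across the plate. Finally, I'll compare the ligand-induced change in E between knockdown and scrambled wells, and report it as a FRET difference.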